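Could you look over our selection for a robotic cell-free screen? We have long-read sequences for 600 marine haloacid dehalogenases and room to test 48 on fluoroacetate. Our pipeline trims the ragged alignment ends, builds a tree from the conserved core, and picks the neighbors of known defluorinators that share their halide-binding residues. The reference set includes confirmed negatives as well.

A quick shortlist from that pipeline could include enzymes that only dechlorinate while missing defluorinators on other branches. The two activities are intermingled on the tree, and trimming can remove C-terminal residues that help determine specificity.

Put the ends back. Realign with structural guidance, convert variable positions to one-hot features, and fit a random forest to your labeled references. Evaluate it by excluding whole clusters from training. If performance is useful, give most wells to dissimilar, high-probability candidates. Save several for low scores, because the approach has seen little testing on new enzymes.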